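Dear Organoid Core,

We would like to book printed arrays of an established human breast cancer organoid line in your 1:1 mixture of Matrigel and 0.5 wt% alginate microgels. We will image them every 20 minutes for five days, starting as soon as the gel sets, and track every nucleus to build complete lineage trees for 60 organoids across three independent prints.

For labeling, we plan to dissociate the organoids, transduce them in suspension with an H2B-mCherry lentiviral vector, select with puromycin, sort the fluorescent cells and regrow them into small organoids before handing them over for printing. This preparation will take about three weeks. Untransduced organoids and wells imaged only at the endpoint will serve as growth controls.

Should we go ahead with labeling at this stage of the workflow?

Complete lineage trees require every nucleus to be visible from the first frame, so I am mainly asking which cells will carry the label when the gel sets. Transducing intact or printed organoids would favor their outer cells, and expression would take a day or more to appear. Your dissociation step gives the virus much more even access, and selection followed by sorting should remove nearly all unlabeled cells before the organoids form.

That preparation does make me wonder which cells you will end up studying. A breast cancer line can contain several subclones and cell states, and those that tolerate dissociation, infection and sorting may be overrepresented afterward. This would concern me if you were measuring the original diversity of a fresh tumor. Here you have an established line that has already been through repeated passaging, and your aim is to follow divisions within printed organoids. Your untransduced controls should reveal a substantial change in growth, although they cannot show that every subclone was retained.

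I also considered whether the label will last. An integrated H2B-mCherry construct is inherited and continually expressed, so it should not dilute away as a dye would, and it stays with the chromosomes during mitosis. Some silencing is possible, but I would expect little over five days in cells recently selected for expression. The three weeks of preparation also put recovery from dissociation and viral exposure largely ahead of the recording, where it is less likely to distort early division times.

As for our end of the process, printing small organoids preserves the labeled population you have prepared, and I see no reason for Matrigel or alginate microgels to interfere with an already integrated reporter. Repeated illumination could slow growth, but your wells imaged only at the endpoint test for that, and three independent prints will show variation between runs.

I am confident that this is the right stage for labeling. Please go ahead as planned, and book the prints for when the regrown organoids will be ready.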